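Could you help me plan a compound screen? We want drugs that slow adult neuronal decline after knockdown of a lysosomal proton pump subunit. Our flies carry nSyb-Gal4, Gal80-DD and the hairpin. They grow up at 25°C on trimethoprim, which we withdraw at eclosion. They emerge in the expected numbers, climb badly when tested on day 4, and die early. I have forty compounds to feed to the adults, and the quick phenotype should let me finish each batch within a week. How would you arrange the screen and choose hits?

I would first establish that there is an adult decline for your compounds to slow. With rearing at 25°C, Gal80-DD lets substantial nSyb-Gal4 activity through despite the trimethoprim. Your day-4 phenotype could largely reflect injury sustained before dosing begins, even with normal emergence. You might then discard useful protective drugs because they cannot repair development.

1. Prepare 1 mM trimethoprim food by vortexing 0.29 g of powder into each liter at 50°C. It keeps for a week, covered, at 4°C.
2. Grow the target and control-hairpin crosses on this food **at 18°C, from egg laying to eclosion**. This is the decisive change, because the drug needs the help of cooling to hold the RNAi down. Each batch will take roughly three weeks to emerge.
3. Put fresh adults at 25°C on food without trimethoprim.
4. Run a pilot without compounds. Assay at least five vials of 10–15 males per genotype on day 1, then every week. Proceed only if the genotypes initially climb alike.
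5. Examine a direct cellular readout, such as Ref(2)P accumulation. Compare larvae grown at 18°C and 25°C, each with and without trimethoprim, then day-1 and aged brains. Neither a dark reporter nor normal whole-head qPCR excludes leak. Use reporter immunostaining on days 1 and 7 to confirm switching.
6. Choose a screening age at which the pilot flies have lost about half their climbing ability. Expect it to fall later than day 4.
7. Randomize vials to compound or vehicle after baseline testing, and score them blind. Rank compounds by how much they reduce decline relative to vehicle, then retest hits in fresh crosses, including control-hairpin flies.

Keep the pilot even if time is short, because support for this regimen is narrow and slight developmental defects can survive it. Interpret immune or microbiome-related hits cautiously, since these flies were raised on an antibiotic.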